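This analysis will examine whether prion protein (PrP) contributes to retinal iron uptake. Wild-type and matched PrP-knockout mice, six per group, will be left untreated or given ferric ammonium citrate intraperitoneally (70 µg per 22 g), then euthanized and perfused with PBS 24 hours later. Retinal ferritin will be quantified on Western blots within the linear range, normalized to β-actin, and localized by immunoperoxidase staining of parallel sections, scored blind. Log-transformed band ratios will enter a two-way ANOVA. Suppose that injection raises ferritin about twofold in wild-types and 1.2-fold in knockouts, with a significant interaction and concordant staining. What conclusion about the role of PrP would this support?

Let's follow the iron. The mouse receives roughly 12 µg of it, enough to briefly exceed spare transferrin capacity. Over minutes to hours, the liver takes much of it, while some crosses the blood-retinal barrier. A retinal cell senses the rise, releases ferritin mRNA from repression and stores the surplus. At 24 hours that ferritin should still be there, and a few minutes of perfusion will wash out blood without undoing the response.

Could our cell be responding to inflammation instead? Cytokines do induce ferritin, but each line has its own untreated control, so a baseline difference alone would not explain the interaction. We would need this small peritoneal dose to provoke enough retinal inflammation to drive much of a doubling, mainly in wild-types. That is unlikely beside the direct effect of iron, and staining that follows retinal layers rather than scattered inflammatory cells would make it less likely still.

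We should also ask whether the knockout cell is offered the same iron, since PrP is missing throughout the animal. Injection bypasses gut absorption, and both lines should experience a substantial surge. Altered clearance could contribute, but this mainly limits our claim about where PrP acts.

We would therefore conclude that PrP promotes retinal iron uptake from a systemic load, as reflected in ferritin accumulation. The 1.2-fold knockout response is compatible with some PrP-independent entry. The result supports a contribution from PrP, without establishing that it transports iron itself or acts solely within the retina.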